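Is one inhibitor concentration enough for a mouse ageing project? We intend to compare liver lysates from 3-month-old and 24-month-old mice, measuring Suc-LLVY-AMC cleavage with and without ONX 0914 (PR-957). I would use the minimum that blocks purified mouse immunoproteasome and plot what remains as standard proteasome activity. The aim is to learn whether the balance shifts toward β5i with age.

One may be enough, but check it on another subtype first. Among purified human 20S proteasomes, β1–β2–β5i needs more PR-957 for full inhibition than immunoproteasome or β1i–β2–β5i. I suspect mouse liver lysate behaves similarly, in which case a change in that intermediate with age could pass for a change in standard activity.

Using your peptide, titrate purified standard proteasome, immunoproteasome, β1–β2–β5i and a known standard/intermediate mixture, ideally all from mouse. Add a β1 inhibitor to a duplicate intermediate series. If your minimum already blocks the intermediate, keep it.

Otherwise my first bet would be a higher dose, starting around 1 µM for 30 minutes at 37°C. It has to spare standard β5, which high doses hit, and remove the intermediate's share of the mixture, worked out from each component alone. If no dose manages that, or the β1 inhibitor clears the leftover, go to a β5i activity probe.

For the lysates, label the axis "PR-957-resistant activity", and identify its source before planning another aged cohort around it.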